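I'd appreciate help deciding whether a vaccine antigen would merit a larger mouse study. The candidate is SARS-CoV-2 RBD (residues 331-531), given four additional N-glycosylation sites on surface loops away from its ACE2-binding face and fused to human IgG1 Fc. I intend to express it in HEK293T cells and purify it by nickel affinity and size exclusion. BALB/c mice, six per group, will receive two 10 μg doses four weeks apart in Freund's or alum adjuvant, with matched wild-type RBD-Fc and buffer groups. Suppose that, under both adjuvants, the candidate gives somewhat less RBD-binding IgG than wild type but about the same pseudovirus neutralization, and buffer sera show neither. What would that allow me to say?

Four new glycans on a domain this small make me ask whether it still folds properly and leaves its ACE2-binding face accessible. Your supposed result largely answers that. Most potent RBD neutralizing antibodies recognize conformational epitopes on or near that face, so a substantially misfolded or obstructed antigen should elicit weaker neutralization. Matching wild type under two adjuvants argues that the important surface survived.

You could say that the candidate retains neutralizing immunogenicity while eliciting less total RBD-binding IgG, giving more neutralization per unit of binding antibody. That is the pattern expected if the glycans mask poorly neutralizing epitopes. The shared Fc fusion makes the comparison fair, and the negative buffer sera tie both activities to immunization.

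The result would not demonstrate greater potency, breadth or protection, and six mice per group could miss a roughly twofold difference in titre. It would merit a larger study, sized to compare each mouse's neutralization-to-binding ratio, with variant pseudoviruses and epitope competition assays to test whether the shift brings a useful advantage.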